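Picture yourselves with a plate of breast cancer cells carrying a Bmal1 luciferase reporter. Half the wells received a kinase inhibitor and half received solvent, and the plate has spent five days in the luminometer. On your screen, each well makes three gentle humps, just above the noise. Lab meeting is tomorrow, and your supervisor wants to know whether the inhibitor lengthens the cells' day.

A quick answer could point in the wrong direction. If the last of three troughs slips two hours because the wave changes shape, you gain an hour of apparent period. Meanwhile, another landmark can move earlier, and both effects can be significant. So fit a damped cosine, and also time the intervals between peaks, troughs, upward mean-crossings, and downward mean-crossings. Compare inhibitor with solvent separately for all five. When they agree, state the direction. When significant results point opposite ways, tell your supervisor that the effect is unresolved.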